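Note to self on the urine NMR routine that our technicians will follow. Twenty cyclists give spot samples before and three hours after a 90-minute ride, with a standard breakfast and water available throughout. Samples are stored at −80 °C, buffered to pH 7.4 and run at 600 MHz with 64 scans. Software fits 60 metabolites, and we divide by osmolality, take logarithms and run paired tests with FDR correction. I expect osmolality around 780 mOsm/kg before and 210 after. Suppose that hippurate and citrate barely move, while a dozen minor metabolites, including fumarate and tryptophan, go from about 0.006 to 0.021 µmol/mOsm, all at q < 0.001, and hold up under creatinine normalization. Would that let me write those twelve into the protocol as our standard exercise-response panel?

Exercise could plausibly raise urinary fumarate, and breakfast could affect tryptophan, but neither readily explains twelve metabolites starting and finishing at about the same values. Storage at −80 °C and buffering apply equally to both time points. Lower salt can shift peaks and alter probe response, but is unlikely to produce a uniform 3.5-fold rise while sparing hippurate and citrate.

The drinking water matters more, because it changes both the divisor and how close each signal lies to the detection limit. Osmolality falls 3.7-fold, almost exactly matching the apparent rise. Undoing the normalization, and taking a kilogram of urine water as a liter, gives 0.006 × 780, or about 4.7 µM, before and 0.021 × 210, or about 4.4 µM, after. The fitted concentrations have hardly changed despite a large dilution. A few micromolar is also around the typical quantification limit for crowded urine spectra at 64 scans. Software that returns a small positive value from noise or baseline, or a constant background from the buffer, would produce just this pattern. Abundant hippurate and citrate would dilute properly and normalize flat.

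Creatinine offers no independent confirmation, since it also falls with dilution. The small q values show only that the change is consistent, as a fixed floor divided by a falling denominator would be. Real excretion that rises with urine flow remains possible, but that would not establish an exercise response either.

The twelve should not go into the protocol on this result. A measurement floor is the most likely explanation, though it is not yet proven. Dilute several pre-ride samples to about 210 mOsm/kg and process them unchanged alongside a buffer blank. If the rise appears without any cycling, it is analytical. Use that run to set a quantification limit for each metabolite, applied to raw concentrations before normalization, so that values below it are reported as unquantified.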